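After a night in protease, an insect brain section embedded in gel seems beyond further antibody staining. Yet restaining can brighten it considerably, possibly because surviving binding sites become exposed or fragments of the first antibody remain to be recognised.

Spiders shelved for years in strong ethanol seem equally hopeless for RNA sequencing. They can nevertheless supply thousands of coding sequences, probably because drying slows breakdown and because short overlapping pieces can be assembled. Neither measurement requires an undamaged specimen.

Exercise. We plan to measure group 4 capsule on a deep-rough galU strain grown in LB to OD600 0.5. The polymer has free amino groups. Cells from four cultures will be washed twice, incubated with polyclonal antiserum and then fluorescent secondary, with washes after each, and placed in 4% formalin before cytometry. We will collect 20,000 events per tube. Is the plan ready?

Solution. The reactive treatment is postponed until binding is over, as though it would erase the target, although recognisable features often withstand such chemistry. Like the brain's binding sites, this capsule remains detectable. Here, moreover, postponement does harm. Live staining is weak and variable, probably through shedding, so the plan would underestimate capsule, and final fixation cannot rescue it.

Add a dilute fixation at the start, which probably ties the polymer down through its amino groups. Omit the preliminary washes, pellet gently, and agitate overnight at room temperature in PBS with 0.5% formalin. Then wash, stain and post-fix as planned. On the first run, include live portions, polymer-negative cells and preimmune serum to confirm that any gain is specific.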